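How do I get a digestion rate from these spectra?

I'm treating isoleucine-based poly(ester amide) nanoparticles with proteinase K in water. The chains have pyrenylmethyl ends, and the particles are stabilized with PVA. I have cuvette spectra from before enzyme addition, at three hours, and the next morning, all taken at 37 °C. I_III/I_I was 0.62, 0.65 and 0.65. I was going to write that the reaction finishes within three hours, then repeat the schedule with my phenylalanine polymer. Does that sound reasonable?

Best answer: Those matching readings may lie on opposite sides of a maximum. In this kind of particle, the ratio starts at a water-like value, climbs to around 0.67–0.69 during degradation, and can settle back near 0.65. Your increase fits degradation, even though the familiar picture of pyrene escaping a core predicts a decrease. It doesn't show that anything finished at three hours.

Repeat the run, reading every few minutes initially and then regularly through any peak until the curve flattens. Allow for a long day. Calculate R = I(387 nm)/I(376 nm), subtract the intact value, and look for a rise of 0.03–0.08 that is missing without enzyme. Compare your two polymers by when they peak.

Don't label the peak "100% degraded", since a good deal of particle scattering remains then. The subsequent dip isn't recovery either, and may reflect fragment aggregation.

This behaviour is established for only a few polymers, so check each of yours after 24 hours in 2 mM NaOH at 37 °C. Mass spectrometry can confirm actual cleavage.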